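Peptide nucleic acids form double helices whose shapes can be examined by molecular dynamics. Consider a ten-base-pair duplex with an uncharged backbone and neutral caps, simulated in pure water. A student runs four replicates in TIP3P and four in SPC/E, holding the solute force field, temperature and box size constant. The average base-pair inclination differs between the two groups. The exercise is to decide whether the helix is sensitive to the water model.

A difference between simulations can be assigned to one ingredient only if no other changed with it. For RNA in salt, this condition often fails, because each water model comes with its own ion parameters, and these alter cation binding and helix shape. Such comparisons require running both ion sets in both waters. The present duplex is neutral and its solvent contains no ions, so that complication cannot occur and a direct comparison is correct.

Discard equilibration, confirm that the core remains paired, and average inclination over the six central pairs to limit the effect of fraying. Treat each replicate mean as one observation. The estimated water effect is the difference between group means, with standard error √[(s₁² + s₂²)/4], where each s is the standard deviation among a group's replicates.

A confidence interval that excludes zero supports sensitivity to the water model. Its size and direction should not be presumed from RNA, whose backbone is quite different. Deciding which model is more faithful requires experimental evidence.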